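## Pupil size can miss a reward effect that slope detects

In a cued Stroop task with a fixed delay of about two seconds, adults' pupils dilate faster around target onset after large-reward cues than after small-reward cues. Yet pre-target size, measured against a pre-cue baseline, shows no reward effect. Relying on that usual measure alone, you would wrongly conclude that reward leaves the anticipatory response unchanged.

Size also shows the effect within 50 ms of onset, too early for the target to drive it, when the baseline is the 500 ms before the target. Dilation rate might track noradrenergic activity more promptly than size, but that explanation is unproven. Slope could simply benefit from a nearer reference point and a later window.

## Fitting and reading the slope

Fit a straight line to each participant's average trace for each condition, from −700 to +300 ms around target onset, and compare the slopes. Match cue brightness and balance target colours across conditions, so that light responses cannot mimic a reward effect.

Make reward depend on performance, for example 10 versus 0.1 points toward a cash bonus for a correct response within 1000 ms. The reward effect on slope is then moderate to large, whereas it is small or absent with random rewards.

Preparatory effort is the likely explanation for the steeper slope, although arousal about performing for high stakes remains possible. Slope does not register everything that helps performance: tying reward to performance speeds responses overall without detectably steepening the slope overall.

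## Other tasks and delays

Reportedly, pre-target size also misses reward effects in other Stroop and flanker tasks, but shows anticipatory effects in visual discrimination, saccade and simple reaction time tasks. The advantage of slope is unproven for other tasks, for single trials and for other or variable delays, so report both measures there.

## Samples after target onset

Use the full window by default. As a check, refit your existing data with the window ending at 0 ms. If the reward effect remains, it precedes the target, and you can keep the full window. If it needs the later samples, confirm that targets are matched across conditions before calling it preparation. Where target brightness differs between conditions, ending near +200 ms to limit the light reflex is the first thing to try, though its benefit is unproven.

In rewarded Stroop tasks with a fixed delay of about two seconds and matched cues and targets, make slope your primary measure, and do not accept a null result from pre-target size alone.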